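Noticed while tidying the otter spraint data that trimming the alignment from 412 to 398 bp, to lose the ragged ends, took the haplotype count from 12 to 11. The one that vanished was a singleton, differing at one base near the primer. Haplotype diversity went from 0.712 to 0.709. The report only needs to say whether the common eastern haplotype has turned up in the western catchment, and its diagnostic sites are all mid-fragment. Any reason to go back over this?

No, there's no reason to redo anything. Trimming removed the only base distinguishing that singleton, so it merged with another haplotype, and the tiny drop in diversity is what you'd expect. The eastern haplotype's diagnostic sites are untouched, so your answer about the western catchment stands.

Use the 398 bp alignment throughout, keep the untrimmed file, and note in the methods that trimming merged one singleton, leaving 11 haplotypes.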